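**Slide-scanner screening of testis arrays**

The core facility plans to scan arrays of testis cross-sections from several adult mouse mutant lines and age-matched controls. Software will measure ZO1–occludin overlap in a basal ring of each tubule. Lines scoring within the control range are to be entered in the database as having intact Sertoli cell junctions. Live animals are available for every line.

Check ZO1 in whole-mounted tubules before entering any line as continuous.

1. Label the scanner output "basal colocalization." Adult claudin-11 knockouts keep this feature despite leakage and fragmented whole-mount ZO1, so any line resembling them could pass.
2. Pair sections from one testis with whole mounts from the other in a few mutants and controls, because agreement cannot be presumed.
3. Score near-wall confocal projections blind, since they reveal whole cell outlines. Troubleshoot if controls look broken.
4. Because continuity does not establish tightness, enter "sealed" only after an interstitial biotin tracer stops at the junctions.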